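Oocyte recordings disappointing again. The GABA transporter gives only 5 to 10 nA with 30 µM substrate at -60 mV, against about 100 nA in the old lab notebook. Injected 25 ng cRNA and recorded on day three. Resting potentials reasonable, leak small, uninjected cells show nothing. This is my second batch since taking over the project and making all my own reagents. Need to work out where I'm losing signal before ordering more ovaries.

My best bet is the cRNA, since I now make it myself and the oocytes seem healthy. Poor capping, a missing poly(A) tail or degradation would all cut expression. I'll compare my prep with the notebook, confirm the plasmid sequence and linearisation downstream of the tail, and run a denaturing gel. Free nucleotides can inflate A260, so I'll also measure by dye. A clean band won't prove capping, so I'll remake it with a fresh capping kit and freeze single-use aliquots.

Next come my solutions, which I can check today on any remaining oocytes. I'll make fresh GABA and ND96, confirming 96 mM NaCl and pH 7.4, then compare 30 µM with 1 mM GABA. Recovery at 30 µM blames the old solutions. If this is GAT1, 30 µM should give roughly half the maximum or more, so tiny currents at both point to expression, especially if the sodium-dependent transients after voltage steps are small too.

Underinjection is the other candidate, so I'll measure a drop in oil, where 50 nl should be about 0.46 mm across.

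Before ordering ovaries, I'll borrow a few oocytes and inject my current cRNA, the remake and any surviving old stock side by side, recording on days three and five. If all stay low, I'll try 50 ng and another donor.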